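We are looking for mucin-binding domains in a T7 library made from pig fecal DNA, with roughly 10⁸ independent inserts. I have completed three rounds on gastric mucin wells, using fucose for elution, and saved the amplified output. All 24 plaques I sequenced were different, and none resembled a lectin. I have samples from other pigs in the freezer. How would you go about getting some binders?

Your rarest clones started near 10⁻⁸ and have had just three rounds. Mucin panning may yield only about 15-fold net enrichment each time, leaving such a binder near one in 30,000, far beyond the reach of 24 plaques.

Take the saved output through round eight, then sequence recurring inserts. Each round multiplies a clone's odds by the enrichment factor, so reaching 10% takes at least six at that rate. The factor is uncertain, so check it with a known lectin phage diluted into insertless phage before building another library.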